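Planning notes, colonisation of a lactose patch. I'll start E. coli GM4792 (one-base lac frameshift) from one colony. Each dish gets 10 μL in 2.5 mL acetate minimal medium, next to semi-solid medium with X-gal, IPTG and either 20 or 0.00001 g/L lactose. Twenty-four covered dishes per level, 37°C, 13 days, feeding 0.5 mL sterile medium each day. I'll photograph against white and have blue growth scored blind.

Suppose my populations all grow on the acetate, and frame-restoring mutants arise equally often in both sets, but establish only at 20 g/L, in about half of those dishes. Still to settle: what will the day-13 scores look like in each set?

Your scores depend on whether anything besides an established revertant population could look like blue growth. One candidate is the ancestor, since frameshift alleles can make a trace of β-galactosidase, and thirteen days gives pigment time to accumulate. That should produce at most a faint, diffuse tint in both sets, quite different from dense blue growth on 20 g/L lactose. Revertants in the low-lactose dishes can also cleave X-gal, because IPTG is present, but 0.00001 g/L is only 10 ng of lactose per mL. That supports roughly ten thousand cells per mL, far below visible growth, and you have stipulated that they do not establish.

Daily feeding could also introduce an outside lactose user. To distort the result, though, it would have to enter many covered dishes receiving sterile medium and grow in minimal medium alongside a resident population. With ordinary aseptic handling, that might affect an occasional dish, but is very unlikely to account for half a set. A few uninoculated dishes fed alongside the others would reveal such a problem.

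On your assumptions, expect about 12 of the 24 dishes at 20 g/L to score positive on day 13, and none or almost none at 0.00001 g/L. The positive patches will vary in size according to when their mutants arose and reached the lactose. The remaining dishes should show whitish or faintly tinted growth on acetate. The difference between the sets will reflect establishment, even though the mutants arise equally often.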